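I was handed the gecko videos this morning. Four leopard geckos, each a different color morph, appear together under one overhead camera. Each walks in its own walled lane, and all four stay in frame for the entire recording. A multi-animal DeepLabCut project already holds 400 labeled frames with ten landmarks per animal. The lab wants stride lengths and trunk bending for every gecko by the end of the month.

The standard route is multi-animal tracking, whose weakness is that it drops keypoints and mixes up individuals when bodies overlap. More labeling does little for that. If these geckos were crawling over each other, I would use their colors and build a single-animal project with a separate set of named parts for each one.

But each has its own lane. No foot can land on a neighbor, and no trunk can cover another. Grouping points into bodies and following them over time should be easy, so there is no crowding loss for a rebuilt project to recover. Being able to tell them apart is not by itself a reason to switch.

I'll keep the multi-animal project and train on the existing labels. Then I'll check accuracy on held-out frames, confirm that each track stays in its lane, and look for sudden jumps. After converting pixels to millimeters, I can take stride length from successive placements of the same foot and bending from the angles along the trunk.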